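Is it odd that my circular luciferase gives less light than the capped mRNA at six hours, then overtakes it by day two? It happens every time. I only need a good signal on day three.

No, that's the usual pattern. Capped mRNA recruits ribosomes efficiently and peaks early, then decays. A circle typically starts more slowly because it relies on an IRES, but it resists exonucleases and keeps translating for longer. Since it's already ahead by day two, use the circle for day three.

For that run:

- Keep your current dose, and include mock wells to check that the 72 hour signal is comfortably above background.
- Seed so the cells are just reaching confluence on day three, since overgrowth reduces translation.
- If your luciferase is secreted, change the medium 24 hours before reading so you measure fresh output.

If you need more light, try half and double the dose side by side, because extra RNA can stress cells and lower the signal.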